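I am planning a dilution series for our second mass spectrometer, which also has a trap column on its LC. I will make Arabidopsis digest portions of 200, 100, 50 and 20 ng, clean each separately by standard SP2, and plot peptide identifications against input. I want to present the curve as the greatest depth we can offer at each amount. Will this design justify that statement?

No, my curve would describe only plain SP2, which loses identifications at these inputs. An unprocessed series wouldn't mark the maximum either, because adding mixed-length polyethylene glycol before SP2 beats that too.

At each input, I need unprocessed digest plus clean-ups containing 0, 0.01 and 0.1% PEG, made from equal parts of sizes 200, 400, 600, 3000, 4000 and 8000. I'll hold the vial additive constant and check counts, signal and peak width. Then I'll quote the depth achieved with the lowest dose that gives the full benefit.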